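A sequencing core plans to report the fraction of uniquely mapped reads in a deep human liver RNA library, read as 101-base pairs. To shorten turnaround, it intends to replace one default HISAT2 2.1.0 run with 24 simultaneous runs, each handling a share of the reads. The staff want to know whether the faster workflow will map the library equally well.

A hasty report would credit the faster workflow with better mapping. Sharing out the reads causes some that would have several placements to be listed with only one. Expect the unique count to climb 1–2% and secondary alignments to decline by up to about a tenth, with overall alignment virtually level. The level rate does not show equivalence, and neither unique count can be taken as the truth. Because uniqueness is the very quantity being reported, retain the single run unless a direct comparison on this library shows a difference too small to matter.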